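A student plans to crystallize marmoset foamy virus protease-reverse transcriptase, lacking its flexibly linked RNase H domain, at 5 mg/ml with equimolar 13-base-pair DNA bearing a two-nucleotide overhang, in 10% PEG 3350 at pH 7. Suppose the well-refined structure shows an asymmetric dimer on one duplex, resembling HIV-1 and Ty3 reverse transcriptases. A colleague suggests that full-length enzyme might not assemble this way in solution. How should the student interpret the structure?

The deletion could create a false dimer by exposing a sticky surface or removing a steric obstacle. A flexibly linked RNase H domain, however, should bury little surface and can move aside. In HIV-1 reverse transcriptase, the supporting p51 subunit lacks this domain altogether.

The crystallization mixture could also encourage association. Protein at 5 mg/ml is roughly 70 µM, and PEG adds crowding, so weak contacts are favoured. Yet 10% PEG at neutral pH is mild and unlikely to remodel a subunit. The short duplex could stack end to end, but that would link separate complexes, while its overhang simply provides a normal primer-template junction. Equimolar DNA offers every subunit its own duplex, so sharing is not forced. Above all, accidental packing is very unlikely to reproduce the asymmetric architecture of two distant relatives.

The student should therefore interpret the structure as a probably genuine DNA-bound assembly that the full-length enzyme is also expected to form. It does not imply that the free enzyme, or enzyme on another substrate such as an RNA/DNA hybrid, is dimeric. Size-exclusion chromatography with light scattering on full-length protein, with and without DNA, would answer the colleague directly, and the likeliest result is dimerization upon DNA binding.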